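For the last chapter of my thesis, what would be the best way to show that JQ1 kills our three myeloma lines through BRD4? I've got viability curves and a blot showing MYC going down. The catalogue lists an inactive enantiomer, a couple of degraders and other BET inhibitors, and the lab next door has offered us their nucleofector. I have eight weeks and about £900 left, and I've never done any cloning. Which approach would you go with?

I'd pair a small drug panel in all three lines with BRD4 siRNA in whichever nucleofects best. Neither needs cloning, and you need the knockdown because JQ1 also inhibits BRD2 and BRD3.

In weeks one to three, run 72-hour curves from about 1 nM to 10 µM with JQ1, its inactive enantiomer and the degrader MZ1. MZ1 prefers BRD4 at low doses, so blot BRD2, BRD3, BRD4 and MYC after 4 and 24 hours at 10 to 250 nM. Look for death at doses that spare BRD2 and BRD3. Include annexin V, since JQ1 often just arrests myeloma cells.

Meanwhile, optimise nucleofection with a GFP plasmid. Then test two independent BRD4 siRNAs against a non-targeting control, starting at 300 nM with two million cells. Blot at 48 hours, aiming for at least 70% knockdown, and measure death at 72 to 96 hours. Finish three repeats by week seven.

Get quotes first, allowing roughly £250 for compounds, £350 for siRNAs and £300 for nucleofection reagents, and borrow the antibodies. If delivery is still poor by week four, switch to an unrelated inhibitor such as I-BET151, which strengthens the BET argument but cannot single out BRD4.

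If knockdown and MZ1 both mimic JQ1, you can write that BRD4 loss reproduces its effects, supporting BRD4 as the main target.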